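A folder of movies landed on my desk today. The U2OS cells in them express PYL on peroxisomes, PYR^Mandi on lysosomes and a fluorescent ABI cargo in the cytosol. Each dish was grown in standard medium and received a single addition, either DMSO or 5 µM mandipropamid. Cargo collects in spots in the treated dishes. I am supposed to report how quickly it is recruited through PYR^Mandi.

I will fit the rise in lysosomal cargo signal as usual, after background and bleaching correction, and report its half-time alongside the DMSO traces. Sharing a cell becomes a problem for these receptors when micromolar ABA-AM is added, since PYR^Mandi keeps a weak response to its parent's ligand, abscisic acid. These dishes never received any. The cross-talk runs in one direction, and mandipropamid does not detectably activate PYL even at 5 µM. I can therefore attribute the recruitment to PYR^Mandi without a further dose series.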